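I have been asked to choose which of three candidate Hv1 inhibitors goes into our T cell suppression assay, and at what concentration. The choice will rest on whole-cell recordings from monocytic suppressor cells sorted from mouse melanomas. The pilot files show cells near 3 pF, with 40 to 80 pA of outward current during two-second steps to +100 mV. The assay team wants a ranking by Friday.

Currents this small leave tails dominated by leak, so requiring Nernstian reversal would discard genuine cells and undermine my ranking. Long steps may also damage them. I'll ramp from −60 to +150 mV over two seconds, fit each sweep's −60 to −30 mV segment, subtract that line throughout, and read near +145 mV. Identity will rest on reversible suppression by bath acidification and roughly 75% block by 200 µM ClGBI, applied last. I'll rank plateau drug/baseline fractions against time-matched vehicle at each concentration, remembering that altered gating can resemble block.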